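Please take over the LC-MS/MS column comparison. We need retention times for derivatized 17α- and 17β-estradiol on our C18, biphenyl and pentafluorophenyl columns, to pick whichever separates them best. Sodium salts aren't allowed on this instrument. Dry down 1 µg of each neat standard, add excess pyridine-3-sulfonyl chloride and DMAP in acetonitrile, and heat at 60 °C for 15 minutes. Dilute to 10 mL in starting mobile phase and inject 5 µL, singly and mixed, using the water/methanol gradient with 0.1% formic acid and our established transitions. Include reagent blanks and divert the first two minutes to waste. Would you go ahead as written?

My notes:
The chemistry is what I want to think about first. This derivatization is usually run in aqueous bicarbonate, where the phenolate reacts and water consumes spare reagent before the 17-hydroxyl gets much chance. DMAP in acetonitrile removes that protection and catalyzes alcohol sulfonylation. I could therefore get some doubly derivatized steroid, probably in different amounts for the two epimers, and transitions for the singly derivatized product would miss it.

How much would that cost me? One microgram in 10 mL is 100 ng/mL, so each injection carries the equivalent of 500 pg. Even if only one percent remains as the intended derivative, that is 5 pg of a readily ionized compound, which should be enough to locate a peak. The phenol reacts first, and the hindered secondary alcohol would have to be consumed almost completely within fifteen minutes to defeat me. Unequal yields would matter for quantitation, but they do not move retention times.

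Could I time the wrong peak? The desired ion is at m/z 414 and the double derivative at 555. In the source, the latter should mainly lose pyridinesulfonic acid to give 396, outside my precursor window. Reaction at the phenol leaves carbon 17 untouched, so the epimers keep their identities, and the single injections will assign their order on each column.

That leaves the excess reagents. Protonated DMAP and hydrolyzed sulfonyl chloride are polar and should largely leave during the divert. DMAP may linger on the pentafluorophenyl phase, but it is heavily diluted and should still elute well before the steroids, while the blanks will reveal interfering peaks. Diluting in starting mobile phase also spares me distortion from the acetonitrile.

I will run it as written and choose the column by resolution in the mixed injection. Some side product is quite possible, but with this much signal to spare I am fairly sure all six retention times will be usable, and optimizing the reaction would not change the choice.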